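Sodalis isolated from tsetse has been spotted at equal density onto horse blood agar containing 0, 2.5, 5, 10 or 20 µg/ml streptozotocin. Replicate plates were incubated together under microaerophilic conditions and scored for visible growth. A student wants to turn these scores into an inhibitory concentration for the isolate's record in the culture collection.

Equal inocula grow unless inhibited, so growth disappears once concentration passes a threshold. Provided the drug-free plates grew, the minimum inhibitory concentration is therefore the lowest tested concentration without visible growth. Extend the series if every treated plate grew or none did.

In breeding tsetse, these same doses cause ovarian atrophy and end deposition after one cycle despite unchanged Wigglesworthia, which is why females are fed 0.5 µg/ml continuously. Here only cultured bacteria meet the drug, so fertility places no limit on the dose. Record the ordinary endpoint.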